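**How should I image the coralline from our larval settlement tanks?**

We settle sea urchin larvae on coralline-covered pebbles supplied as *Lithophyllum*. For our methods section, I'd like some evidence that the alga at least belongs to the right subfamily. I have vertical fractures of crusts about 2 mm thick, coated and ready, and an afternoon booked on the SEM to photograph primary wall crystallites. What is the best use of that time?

**Best answer**

Most people zoom in on the thick, well-calcified middle of the crust, but that is perithallus, where primary crystallites often look like shapeless grains. You could call a rhomboidal specimen granular and wrongly blame your supplier. The surface cells are seldom much better.

Spend your afternoon on the hypothallus, where the plates keep a regular outline. At low power, find the cells that touched the pebble. If those stayed on the stone, look for flat-lying cells that overgrew an old conceptacle, close to its pore canal.

Then zoom in between adjacent filaments. You want the outermost wall layer seen face-on, with thin rhomboids roughly 0.3–0.4 µm across. Don't score the lumen lining or radial rods as primary crystallites. Photograph several cells and label each image by tissue. If there is no hypothallus, and epithallial and meristem side walls show only grains, leave the shape undetermined.

Rhomboidal plates with radial secondary rods support Lithophylloideae, but a species name needs more. Labs have had uneven success with this, so mount a DNA-identified piece as a check.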